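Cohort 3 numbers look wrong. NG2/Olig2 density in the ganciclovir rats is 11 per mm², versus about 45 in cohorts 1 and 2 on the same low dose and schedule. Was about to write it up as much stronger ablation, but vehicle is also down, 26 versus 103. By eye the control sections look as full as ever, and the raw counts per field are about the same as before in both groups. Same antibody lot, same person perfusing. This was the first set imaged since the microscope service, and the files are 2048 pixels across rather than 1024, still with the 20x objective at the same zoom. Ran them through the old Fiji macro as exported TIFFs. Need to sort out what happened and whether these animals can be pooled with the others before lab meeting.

This is almost certainly a calibration error in my analysis. Doubling the pixels across the same field makes the area four times too large if the macro assumes the old pixel size. Multiplying by four gives 44 and 104 per mm², matching the earlier 45 and 103. Depletion is about 57% either way, so the ablation is no stronger.

I'll compare µm per pixel in the original files with the TIFFs and any hardcoded scale in the macro, then rerun through Bio-Formats with the correct calibration. Pixel-based size filters and blur radii need rescaling too, or I can downsample copies to 1024 and use the old settings.

If a stage micrometer confirms the field width and a few hand counts agree, I can pool these animals, with cohort as a factor.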